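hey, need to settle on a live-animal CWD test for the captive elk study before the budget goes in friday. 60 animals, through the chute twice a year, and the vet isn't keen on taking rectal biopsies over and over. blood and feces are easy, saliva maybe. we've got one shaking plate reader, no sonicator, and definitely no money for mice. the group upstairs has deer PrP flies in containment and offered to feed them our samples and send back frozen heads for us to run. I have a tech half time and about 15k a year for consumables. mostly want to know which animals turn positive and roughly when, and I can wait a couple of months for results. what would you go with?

I'd go with RT-QuIC on feces, using iron oxide bead or phosphotungstate enrichment and four wells per sample. Your 120 samples a year should fit your reader, tech and budget. Collect with a fresh glove per animal and retest positives from a new aliquot.

Shedding can be intermittent and lag infection, so onset dates will be rough. Ask the vet for one confirmatory biopsy when an animal turns positive, and test lymph nodes and obex at death. Genotype codon 132 too, since leucine carriers progress more slowly.

Freeze plasma and buffy coat every visit, but skip the frozen heads, since flies fed infected blood can stay RT-QuIC negative. For blood, upstairs would need to score climbing and survival against uninfected blood and non-PrP flies. That's laborious and unvalidated, so pilot about ten known positive and negative bloods and only switch if the flies beat feces.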